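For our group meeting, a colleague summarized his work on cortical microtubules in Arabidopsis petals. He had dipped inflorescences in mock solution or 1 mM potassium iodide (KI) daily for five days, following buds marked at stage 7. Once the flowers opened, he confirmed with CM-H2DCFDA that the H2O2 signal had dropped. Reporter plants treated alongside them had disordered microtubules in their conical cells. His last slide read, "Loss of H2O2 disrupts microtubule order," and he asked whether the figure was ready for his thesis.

The figure needs a superoxide stain before it can be interpreted. His reasoning assumes that removing a downstream product leaves its precursor alone. Yet repeated KI raises the superoxide signal in mature petals, apparently because H2O2 normally holds superoxide in check. Both excess reactive oxygen species and their removal can disorder microtubules, so the phenotype cannot tell him which change mattered.

I would repeat the experiment as follows.

1. Keep the dosing schedule and add a third group given 5 mM n-propyl gallate, which scavenges superoxide.
2. Collect stage 14 petals from plants without the reporter, and divide each group's sibling petals between two dyes in 50 mM phosphate buffer, pH 7.4.
3. Give one set 40 µM dihydroethidium (DHE) for 30 minutes. Excite at 514 nm and collect 520–600 nm.
4. Give the other 10 µM CM-H2DCFDA for 30 minutes and three buffer washes. Excite at 488 nm and collect 500–570 nm.
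5. Choose DHE gain on KI petals, since a gain chosen on mock may saturate them. Choose CM-H2DCFDA gain on mock. Check the remaining groups and lock both settings.
6. Measure the middle of the adaxial blade, subtract background and divide treated by mock intensity for each dye.

He should expect a KI ratio above one for DHE and below one for CM-H2DCFDA, while propyl gallate should lower DHE. The rise looks large, but the evidence is only images and findings differ among labs, so his own ratios must establish it. Neither dye is fully specific.

If he sees that pattern, the slide should read, "KI lowers the H2O2 signal, raises the superoxide signal and disrupts microtubule order." He should not blame superoxide instead, because its causal role has not been shown.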